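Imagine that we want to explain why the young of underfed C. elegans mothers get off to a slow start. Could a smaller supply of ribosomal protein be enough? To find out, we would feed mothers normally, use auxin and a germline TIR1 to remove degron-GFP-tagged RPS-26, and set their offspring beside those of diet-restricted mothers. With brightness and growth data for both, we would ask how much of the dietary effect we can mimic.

Two germline drivers can give you quite different hatchlings. Treat sun-1p::TIR1 mothers with auxin, and their young have less RPS-26 and grow more slowly at first. Treat a gld-1p line, even with 1 mM, and hatchling levels stay put. We know this for one protein and one line per driver, with different dosing, and the cause remains undecided.

Now think what that does to our argument. With undepleted larvae, we might see normal growth and wrongly dismiss ribosomes altogether.

So we take sun-1p mothers, well fed at 25°C, and keep them off auxin until L4. They get 250 µM IAA for 24 hours, and their embryos hatch without it. Untreated mothers of that strain supply the baseline. At hatching we measure GFP per pixel and expect to lose about a tenth, much as after maternal dietary restriction. Then we image every 10 minutes and take growth from about 2.5 to 6 hours, before the larvae catch up.

Titrate auxin until the two protein deficits match, and only then compare the two slowdowns.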